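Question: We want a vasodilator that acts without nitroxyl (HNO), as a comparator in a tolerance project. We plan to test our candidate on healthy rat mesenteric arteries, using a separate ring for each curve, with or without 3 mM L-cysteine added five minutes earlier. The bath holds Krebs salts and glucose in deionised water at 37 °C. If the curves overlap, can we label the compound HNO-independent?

Best answer: Tolerance carried over from a first curve would be the usual objection, but each of your rings is used only once.

I'd look harder at the fact that your label would rest on a trap having no effect. That happens when its target is absent, but also when the trap doesn't work in the medium, for instance because impurities turn the target into something else that is still active.

Your trap is cysteine, and your medium has nothing to bind trace metals. Copper probably oxidises HNO to nitric oxide, which relaxes the artery regardless of cysteine, although that explanation is unproven. You could end up adopting an HNO donor as your HNO-independent comparator.

In chelator-free Krebs, 3 mM cysteine can fail to inhibit even Angeli's salt, a known HNO donor, in healthy rat mesenteric arteries, despite going in only minutes before. Overlap would therefore be inconclusive, even if cysteine works on diabetic arteries in the same buffer. EDTA restores the inhibition, so include about 26 µM throughout, and run Angeli's salt beside your candidate, each with and without cysteine. Count either a rightward shift or a lower maximum as inhibition. If both compounds are inhibited, HNO involvement is supported, though not proved. If neither is, the assay has failed. If only Angeli's salt is, you have evidence that your comparator acts without extracellular HNO.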